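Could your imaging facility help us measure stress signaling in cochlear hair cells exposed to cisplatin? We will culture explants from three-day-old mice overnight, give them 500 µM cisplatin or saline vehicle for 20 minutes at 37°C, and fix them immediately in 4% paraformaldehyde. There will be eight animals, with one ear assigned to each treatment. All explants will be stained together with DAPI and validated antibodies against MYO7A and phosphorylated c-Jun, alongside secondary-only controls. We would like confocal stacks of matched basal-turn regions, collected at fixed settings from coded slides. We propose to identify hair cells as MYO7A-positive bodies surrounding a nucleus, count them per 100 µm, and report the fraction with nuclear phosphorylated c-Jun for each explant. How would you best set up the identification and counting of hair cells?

Because MYO7A defines your denominator, it matters whether cisplatin could make the most stressed cells disappear from it. With prolonged exposure, the drug could increase c-Jun phosphorylation while also killing responding cells or weakening their marker, leaving a misleadingly low positive fraction. Here, although 500 µM is a high dose, you fix after only 20 minutes. Cell death, extrusion and substantial loss of an abundant protein generally take hours, so MYO7A should still identify essentially the same population in both ears. Your counts per 100 µm will also reveal any unexpected loss.

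Dissection and overnight culture can themselves damage hair cells and activate c-Jun. Both ears undergo that handling, however, and pairing within animals at matched basal positions makes it mainly a source of background variation. Shared staining, fixed settings and coded slides deal with the obvious measurement biases. Twenty minutes may capture only the beginning of the response, so a null result would apply to that time alone, but this does not affect identification.

The practical difficulty is assigning each nucleus to the right cell. Supporting cell nuclei lie close beneath the hair cells and may also contain phosphorylated c-Jun. A maximum projection could place one inside a hair cell's outline and create a false positive. Your stacks resolve this, since in individual optical sections a hair cell nucleus is enclosed by MYO7A-positive cytoplasm. At three days old, the single inner row and three outer rows provide a further anatomical guide.

I am confident that your proposed definition will work without an additional marker. We would collect sections about 0.5 to 1 µm apart through the full cell bodies and mark each nucleus once in three dimensions, using MYO7A and DAPI with the phospho-c-Jun channel hidden. We would then measure length along the inner hair cell row, apply one nuclear intensity threshold throughout, and report density and positive fraction for each explant, comparing the eight pairs. Go ahead with the experiment as designed.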